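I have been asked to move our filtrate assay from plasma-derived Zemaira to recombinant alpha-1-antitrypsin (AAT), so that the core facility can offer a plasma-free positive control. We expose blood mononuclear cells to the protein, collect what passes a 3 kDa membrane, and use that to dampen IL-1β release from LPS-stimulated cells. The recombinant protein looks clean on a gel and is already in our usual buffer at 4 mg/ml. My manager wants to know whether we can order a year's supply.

Before ordering, I need to know whether Cys232 is free. Suppression tracks this lone cysteine, which is often capped by a disulfide. Zemaira's purification includes a reducing step that should uncap it, whereas our buffer exchange cannot. If the recombinant protein is thiol-poor, I should expect essentially no suppression, which makes it useless as a positive control.

I'll ask the supplier about reducing agents, then run a fluorimetric thiol assay on both proteins after buffer exchange. Subtracting the blank and dividing by protein molarity, about 77 µM here, gives thiols per molecule. There is no validated pass mark, so our working lot is my benchmark.

Next I'll make serum-free filtrates from both, read their thiols immediately, and compare secreted IL-1β within donors. Filtrates from untreated cells, from cells given oxidized AAT and from AAT without cells should all do nothing.

The link rests on few donors and isn't proven causal, so that functional check matters. If the candidate is inactive, I'll keep it as a comparator and look for thiol-rich material.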